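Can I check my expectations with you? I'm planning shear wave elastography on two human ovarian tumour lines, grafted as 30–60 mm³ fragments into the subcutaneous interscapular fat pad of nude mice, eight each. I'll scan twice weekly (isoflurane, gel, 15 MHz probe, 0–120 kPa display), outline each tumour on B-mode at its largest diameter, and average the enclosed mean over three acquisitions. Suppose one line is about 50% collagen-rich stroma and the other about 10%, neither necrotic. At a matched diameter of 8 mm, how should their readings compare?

Shear waves travel faster through stiffer tissue, and a fivefold difference in collagen-rich stroma should give a substantial contrast. The question is whether anything else differs between the groups, or fails to cancel.

Skin is stiff and could raise values along the upper tumour margin. It is only roughly half a millimetre thick, however, and lies outside the outline. Even if it contaminated a tenth of the outlined area by 20 kPa, it would add just 2 kPa to the mean. Matching diameter also makes skin stretch and geometry similar, so this is unlikely to erase a difference plausibly measured in tens of kilopascals.

Tumour size introduces an error that cancels less well. At a few metres per second and several hundred hertz, shear wavelengths are comparable to an 8 mm tumour, so readings blend with the softer surrounding fat. The stiffer tumour has the longer wavelength and will tend to be underestimated more. This narrows the gap but should not reverse it.

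Probe pressure could also stiffen the two tissues unequally. With a gel layer and no visible indentation, the strain should be too small to matter.

The line with 50% stroma should therefore read clearly stiffer at 8 mm. A rough expectation is 1.5 to 3 times the other line's value, although the ratio depends on collagen organisation and cross-linking and need not approach fivefold. Both means will probably fall within the 120 kPa display, and the comparison stands as planned.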